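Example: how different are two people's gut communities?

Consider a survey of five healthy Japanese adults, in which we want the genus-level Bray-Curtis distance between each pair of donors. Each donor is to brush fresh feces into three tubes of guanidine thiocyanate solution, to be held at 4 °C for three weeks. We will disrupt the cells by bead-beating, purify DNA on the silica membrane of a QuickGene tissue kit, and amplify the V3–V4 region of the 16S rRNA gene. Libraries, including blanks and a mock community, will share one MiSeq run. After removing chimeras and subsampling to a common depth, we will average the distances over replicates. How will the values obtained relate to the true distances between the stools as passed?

Three weeks in a tube raises the possibility that some genera will grow while others lose their DNA. Guanidine thiocyanate, however, denatures proteins, halting both metabolism and nucleases, and refrigeration slows the remaining chemistry. Its main requirement is contact with the cells, which a small brushed sample dispersed in liquid provides. Cells that lyse early release their DNA into the same protective solution, and a target of about 460 bases tolerates considerable fragmentation. To obscure differences between donors, storage would have to reassign tens of percent of the reads, whereas a few percent is a more reasonable rough expectation.

The tissue kit deserves a look because such kits were designed for animal cells, which have no walls and yield to detergent and protease. Stool contains tough Gram-positive organisms, including Bifidobacterium, which is often abundant in Japanese adults. Chemical lysis alone would underrepresent them, but bead-beating supplies the missing step. After that, silica binds bacterial DNA as it does any other, guanidine is compatible with the binding chemistry, and washing removes most fecal inhibitors. Leftover inhibition would mainly show up as weak libraries.

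Some bias from lysis efficiency, primer matching and 16S copy number will remain. It does not cancel exactly in Bray-Curtis distances, since donors carry different genera, and it can move an individual distance up or down. With bead-beating and broad V3–V4 primers, it is more likely to reorder closely ranked pairs than to erase large contrasts, and the mock community will expose any gross distortion.

The values should therefore be good approximations to the genus-level distances between the stools as passed, expressed as 16S gene proportions. As rough estimates, replicate tubes should differ by 0.05 to 0.1 and donors by 0.3 to 0.7. No substantial compression or inflation from storage is expected, and the plan can proceed as described.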